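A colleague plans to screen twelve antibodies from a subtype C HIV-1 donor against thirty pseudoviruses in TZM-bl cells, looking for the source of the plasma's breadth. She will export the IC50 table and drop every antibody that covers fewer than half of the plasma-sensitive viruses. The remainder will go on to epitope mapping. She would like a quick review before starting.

Look at the curves before dropping anything. An antibody can inhibit nearly the same viruses as the plasma while plateauing under 50% on most, and this filter would discard it.

If plateaus are low, rescore all thirty viruses at absolute IC20, the concentration blocking 20% of infection. Confirm that an irrelevant antibody stays under that line and weak neutralizers remain narrow. An antibody whose calls overlap the plasma's, and whose IC20 falls consistently as plasma titre rises, probably shares its main specificity. Keep it, and map other sites alongside it.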